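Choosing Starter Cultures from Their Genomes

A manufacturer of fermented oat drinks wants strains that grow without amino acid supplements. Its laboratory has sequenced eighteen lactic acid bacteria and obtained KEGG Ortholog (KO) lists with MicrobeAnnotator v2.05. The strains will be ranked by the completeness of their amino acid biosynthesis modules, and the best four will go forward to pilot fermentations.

Ranking the raw lists can reward enzymes that a strain lacks. Some KOfam profiles have no bit score threshold, and this annotator accepts every match to them, however poor. Find these KOs in your release's metadata and remove them before calculating completeness. Reinstate a hit only if it scores at least as well as the profile's lowest-scoring training sequence.

Next, recover divergent enzymes from the unfiltered search output. Give an unannotated protein a KO only when all its hits with e-values of at most 1e-5 and scores of at least half their thresholds agree.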